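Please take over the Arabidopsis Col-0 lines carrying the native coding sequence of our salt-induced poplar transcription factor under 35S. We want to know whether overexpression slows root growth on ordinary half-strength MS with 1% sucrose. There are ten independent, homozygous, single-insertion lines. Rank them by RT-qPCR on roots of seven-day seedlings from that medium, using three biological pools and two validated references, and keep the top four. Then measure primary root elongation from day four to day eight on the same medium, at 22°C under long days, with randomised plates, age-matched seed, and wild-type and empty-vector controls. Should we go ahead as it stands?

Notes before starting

Before I sow anything, I want to be sure that these lines, on this medium, can answer the question. The factor is salt-induced in poplar, and there is no added salt on my plates. But 35S replaces the promoter that would respond to salt and is active in seedling roots, so transcript should be there. The protein might still need a stress signal for full activity. That would limit what a negative result says about its natural role, but we are asking what overexpression does on ordinary medium, and no effect would be a legitimate answer.

The native coding sequence could carry more than the protein, such as a site for a conserved Arabidopsis microRNA. Nothing I have been told points to one, and cleavage or transgene silencing would generally lower the transcript I am ranking on. RNA is an imperfect guide to protein, but I am measuring it in the right organ, on the assay medium, within the growth window. That is good enough for choosing four lines out of ten.

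Each T-DNA also interrupts a locus and brings in a marker and an enhancer, any of which might affect roots. Four independent insertions are very unlikely to share a positional accident, and the empty vector covers the backbone. Since the lines are homozygous, the plates need no selective agent that could stunt growth. Taking the highest expressers favours a strong effect, which suits the question, and I am choosing them without reference to root length.

Sucrose is a signal as well as food, and it can influence both germination and root growth. Still, every genotype gets the same 1%, and it is part of the condition we care about. Age-matched seed and measuring the gain between days four and eight should keep small germination delays from passing as slow elongation.

I am confident that none of this warrants extra work. I will rank the ten, keep the top four and run the assay as written.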